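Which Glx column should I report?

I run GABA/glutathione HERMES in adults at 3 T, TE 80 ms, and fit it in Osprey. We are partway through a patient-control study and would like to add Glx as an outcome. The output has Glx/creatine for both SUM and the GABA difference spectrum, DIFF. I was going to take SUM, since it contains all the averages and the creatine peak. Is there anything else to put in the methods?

Both of your columns come from an 80 ms echo, and neither is a dependable replacement for short-TE PRESS. DIFF contains all the averages too, and in adults its Glx usually has the lower between-subject coefficient of variation (CV). In the cingulate, think roughly 7% for PRESS, 15% for DIFF and 20–25% for SUM, with much larger values in the thalamus. SUM can also follow linewidth. Perhaps subtraction removes overlapping signals that confuse the fit, but that is untested.

SUM tends to read low and DIFF high. The bigger problem is that both can put people in a different order from PRESS, which no conversion factor or tissue correction reliably repairs.

1. Since you are still scanning, add short-TE PRESS in the same voxel and make it primary. This helps most.
2. For HERMES-only data, prespecify DIFF as exploratory and SUM as a sensitivity analysis. Never combine different estimates in one column.
3. While still blinded, compute SD/mean and the correlation with linewidth for each measure, region and scanner. Look at frequency drift, which changes how much Glx is co-edited into DIFF.
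4. Include linewidth and scanner as covariates, and see whether patients have poorer spectra.
5. Budget about 16 × (CV/d)² people per group for 80% power at two-sided α = 0.05, where d is the expected percentage difference. For a 10% difference, a CV of 15% needs 36, whereas 25% needs 100.
6. Once you have paired scans, calculate a consistency intraclass correlation (ICC) with PRESS and a Spearman correlation controlling for linewidth. Regress the paired percentage difference on the pair mean, where a slope suggests proportional bias. Only substitute if the ICC exceeds about 0.75.

These expectations rest on Siemens data fitted in Osprey, without ground truth, and other labs report mixed results. Steps 3 and 6 will tell you whether they hold for you.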